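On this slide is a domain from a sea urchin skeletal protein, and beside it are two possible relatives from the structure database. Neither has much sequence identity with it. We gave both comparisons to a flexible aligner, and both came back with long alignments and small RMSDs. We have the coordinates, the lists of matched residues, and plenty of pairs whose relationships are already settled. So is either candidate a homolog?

Think about how those small numbers were earned. The program cut one structure into pieces and placed each wherever it fitted. But one helix looks much like another, so unrelated proteins do very well out of that treatment. You might object that the program pays for every bend. It does, and the bends it can afford still hide differences in how the pieces are packed.

So we trust it about which residue goes with which, and we undo all its moves. Go back to the starting coordinates. Pick out the N matched alpha carbons in each domain, center them, and find the one rotation that best overlays the whole set. Square the remaining distances, average them, and take the root. Don't let your software prune the bad pairs! They are telling you something.

Now subtract m times N to give credit for length. Your settled pairs supply m and the line below which you call a homolog.

I have two cautions. A true relative with a wide-open hinge can score badly, so look at it. And we can't assume this test rejects unrelated proteins with the same fold.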